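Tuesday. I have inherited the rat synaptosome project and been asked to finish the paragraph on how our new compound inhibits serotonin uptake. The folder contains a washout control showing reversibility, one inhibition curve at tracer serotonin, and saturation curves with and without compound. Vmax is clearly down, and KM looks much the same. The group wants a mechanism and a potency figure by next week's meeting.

My first impulse is to type "noncompetitive," but that would claim the tracer IC50 holds at every serotonin concentration. My only support is a KM fitted to weakened uptake, where a real decrease could easily disappear into the error.

Could it be decreasing? With abundant serotonin, transporters queue facing inward, awaiting the slow potassium-bound return. If our compound binds both orientations but favors that one, its IC50 could drop to around a third. That size has been established for too little chemistry to borrow, so I need to measure it.

I'll run three complete inhibition curves on one preparation, at KM/20, KM, and 5 × KM, keeping uptake linear and the preincubation as before. Then I'll put a confidence interval on IC50(low)/IC50(high). A tight result around 1 supports pure noncompetitive inhibition, about 0.2 means competitive, and about 20 means uncompetitive. Something like 3 would suggest mixed binding with an inward preference, which I'd follow up by radioligand displacement in sodium versus potassium.

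For now, my draft will say "apparently noncompetitive, possibly severalfold more potent at high serotonin."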